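Ordinary serum contains the signalling lipid that sphingosine kinase 1 makes. This is possibly why an inhibitor of that enzyme may affect cultured cells only at high, nonselective doses, shifting the credit to a related enzyme.

Some rhinoceros stem cells yield the most germ-cell precursors when the growth factor BMP4 is skipped in the second of two stages. The first stage possibly gives them enough. In both examples, a supposedly deprived culture may be well provided for.

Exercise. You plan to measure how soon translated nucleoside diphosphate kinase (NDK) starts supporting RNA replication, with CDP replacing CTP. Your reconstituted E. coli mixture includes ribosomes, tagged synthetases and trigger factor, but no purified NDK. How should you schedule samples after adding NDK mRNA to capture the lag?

Solution. Timing an onset presumes that the input is initially lacking, and an existing supply starts the response early. Like serum or the first BMP4 stage, your components can provide a head start, here through host NDK. You would underestimate the lag or miss it altogether.

Fix the mixture before the schedule. Remove trigger factor from the recipe, because it is inessential and its NDK activity can withstand stringent repurification. Use two stringent affinity passes for the other proteins and salt-and-detergent washes for the ribosomes. The resulting drop in translation may lengthen the lag, so run a broad pilot time course in the cleaned mixture, then concentrate samples where it diverges from a no-mRNA control.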